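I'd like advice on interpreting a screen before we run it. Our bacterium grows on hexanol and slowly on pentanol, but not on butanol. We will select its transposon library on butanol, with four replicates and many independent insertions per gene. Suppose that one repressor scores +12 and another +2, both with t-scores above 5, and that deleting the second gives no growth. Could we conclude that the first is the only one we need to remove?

Most people would wonder whether +2 is noise, but with that replication and t-score it deserves to be taken seriously.

The difficulty is that you would be inferring sufficiency from a lead over nonstarters, and irrelevance from a solo test. When the field is stationary, a crawler can finish far ahead. And where two obstacles lie along one route, clearing just one may show nothing, however necessary it is.

Your +12 would show that the first mutant outgrows cells unable to use butanol, which it could do while barely growing. The flat curve for the second would show only that its removal is insufficient. Neither tells you about losing both, because each library member has one insertion. You could end up keeping a feeble strain and discarding the gene that would fix it. One repressor might govern early steps and the other later oxidation, although that is conjecture.

So you couldn't draw that conclusion. A minor hit with no phenotype of its own can be what a major hit needs for robust growth. This is known from only one pair, so seek support for yours. Include pentanol, hexanol and glucose in the screen, and see whether the weaker regulator rises sharply on a related alcohol but not on glucose. Check whether adjacent catabolic genes score negatively in the same condition. If it is your best-supported partner, construct the in-frame double at the same time as both singles, without waiting for either to work. Compare lag, rate and final density with the wild type on each alcohol. Only if the first deletion equals the double should you settle for it.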